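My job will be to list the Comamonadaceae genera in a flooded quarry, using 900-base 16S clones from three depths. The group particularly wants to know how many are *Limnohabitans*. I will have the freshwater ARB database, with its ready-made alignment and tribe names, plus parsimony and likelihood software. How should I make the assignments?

I notice that each tool would start from the same inherited arrangement of the data. When that happens, a mistake in the starting point comes back looking like a consensus. I remember that antibodies from separate companies can agree on a false band on a blot, probably because they were raised against overlapping regions and bind the same bystander.

My two programs would be those antibodies, and bootstrapping would only resample the columns they both trust. These genera differ by so few bases that small alignment errors can move branches. In particular, Lhab-A2 appears to lump *Polaromonas* relatives with true *Limnohabitans*, so copying its label could inflate the very count we want.

I will therefore put the references themselves to the test. I will export members from across each candidate tribe and add near-full-length cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and any remaining neighbours. After removing gaps, I will align references and clones together in MAFFT. I will compare the resulting trees with those from the original alignment, both untrimmed and cut to my 900 bases. Clones that hold their place across lengths after realignment get a genus, and the others get only their family and database label.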